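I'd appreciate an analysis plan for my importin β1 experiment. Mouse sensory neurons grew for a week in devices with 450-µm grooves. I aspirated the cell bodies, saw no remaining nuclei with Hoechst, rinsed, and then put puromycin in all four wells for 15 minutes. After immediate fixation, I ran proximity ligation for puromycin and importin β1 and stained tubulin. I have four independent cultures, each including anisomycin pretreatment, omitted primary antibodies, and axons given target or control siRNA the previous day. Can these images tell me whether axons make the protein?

Yes, and the ordinary comparison with your inhibitor control will answer it.

Filling every well with puromycin causes trouble when neurons are intact. Labelled products from cell bodies may then reach distal axons within a short pulse, so the drug has to be restricted to one side and crossover checked in both directions. You removed the cell bodies before adding it. Protein that they had already exported has no puromycin tag, and they could supply nothing afterwards. You therefore need no extra devices for one-sided labelling.

1. Select fields using the tubulin channel, with the conditions hidden. Sample at the same distances from the grooves, and apply one rule for excluding fragmented axons throughout.
2. Make a tubulin mask and count the puncta inside it, using fixed detection settings within each culture. Divide by mask area so that denser outgrowth does not look like greater synthesis.
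3. Average the fields to give one value per condition per culture. Your sample size is four, however many axons you photographed.
4. Compare puromycin alone with anisomycin pretreatment, pairing the values by culture. Plot all the pairs and give the mean difference with its confidence interval. With only axons present, signal that depends on translation can be assigned to them.
5. Confirm the identity of the signal. Leaving out either primary antibody should give very few puncta, and importin β1 siRNA should lower the density relative to control siRNA.

If those comparisons hold, state that isolated sensory axons synthesise importin β1. Give the interval between aspiration and labelling in your methods, because these are severed axons and their rate of synthesis may differ from that of intact ones. Keep the conclusion at the level of the axon, since tagged chains are released from ribosomes and can move before fixation.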